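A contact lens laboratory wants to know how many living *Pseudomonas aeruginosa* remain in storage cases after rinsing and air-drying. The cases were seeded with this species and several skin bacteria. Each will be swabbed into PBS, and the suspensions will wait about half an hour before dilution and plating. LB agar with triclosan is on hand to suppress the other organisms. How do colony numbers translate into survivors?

Most people would multiply the triclosan count by the dilution. But colonies = viable CFU/mL × plated mL × recovery ÷ dilution factor, so that assumes full recovery. Half an hour in PBS can stop many living, normally resistant *P. aeruginosa* from forming colonies on LB-triclosan. Recovery varies with strain and apparently with plating density, so no constant corrects it.

Bring recovery near one by plating on triclosan-free Vogel–Bonner minimal agar, or by replacing PBS with LB throughout. Then CFU/mL = colonies × dilution factor ÷ plated mL. Lens cases are untested, so check identically handled pure cultures against plain LB agar.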